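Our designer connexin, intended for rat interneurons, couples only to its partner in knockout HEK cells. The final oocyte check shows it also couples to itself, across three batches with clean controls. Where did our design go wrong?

Possibly nowhere. An engineered connexin can couple to itself in oocytes without detectably doing so in mammalian cells. Why and how often is unclear, though host proteins or high expression may permit residual docking. For rat interneurons, let mammalian cells decide.

1. If the HEK readout was dye or flow, it may have missed electrical coupling. Dual patch about ten self pairs, including bright cells, alongside untransfected and partner pairs.
2. If self-coupling stays at background, go ahead, with controls expressing each partner alone in both populations. If weak coupling would matter, patch neighbouring interneurons expressing the same variant.
3. If you want to trace the discrepancy, titrate cRNA and compare self with partner conductance at each dose. Cool oocyte incubation may also rescue folding or docking, so compare HEKs grown at 30°C and 37°C.

Redesign only if self-coupling appears in mammalian cells at interneuron-like expression. In that case, add repelling charges at the second extracellular loop interface, compensate in the partner, and recheck both against Cx36.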